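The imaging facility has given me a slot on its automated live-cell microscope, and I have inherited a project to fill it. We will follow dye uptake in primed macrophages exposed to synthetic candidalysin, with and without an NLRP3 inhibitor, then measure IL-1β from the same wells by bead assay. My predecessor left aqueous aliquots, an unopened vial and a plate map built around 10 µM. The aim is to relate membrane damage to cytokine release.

Cells respond to the physical form of a peptide, whichever instrument watches them. Aqueous candidalysin can be mainly microparticles, making it look weak while adding an NLRP3 signal from particle uptake. I will therefore open the new vial, take it to 1 mM in pure DMSO, and redraw the map around 0.1–1 µM with matched 1% DMSO controls. First I will image cell-free dilutions at 200× for particles. Since reports from elsewhere conflict, the old aliquots get a comparison row. Inhibitor sensitivity restricted to particle-containing wells would make me doubt that mechanism.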